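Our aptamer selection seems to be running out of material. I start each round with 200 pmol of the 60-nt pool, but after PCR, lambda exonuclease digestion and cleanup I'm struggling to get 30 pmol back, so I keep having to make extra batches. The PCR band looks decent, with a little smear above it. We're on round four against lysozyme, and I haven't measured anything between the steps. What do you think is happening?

My best bet is that the PCR is too small. A 100 µL reaction typically yields 10 to 30 pmol, so recovering 200 pmol takes roughly 1 to 2 mL. Add tubes rather than cycles. Two other losses could contribute:

- Standard columns and beads retain 60-mers poorly. Try ethanol precipitation with glycogen, or beads at a final 7.5% PEG and about 45% isopropanol. Binding falls steeply below about 40%, so test on spare pool.
- Digestion may be incomplete. Check that the unwanted strand's primer is 5′-phosphorylated, and run a time course. Your smear suggests overcycling, so also choose the last cycle before it appears.

Run equivalent fractions from each step on a native gel beside known amounts of pool to locate the loss. If digestion stays poor, switch to streptavidin strand separation.

By round four, 30 to 50 pmol is usually plenty because survivors have many copies, so you can probably skip the extra batches.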